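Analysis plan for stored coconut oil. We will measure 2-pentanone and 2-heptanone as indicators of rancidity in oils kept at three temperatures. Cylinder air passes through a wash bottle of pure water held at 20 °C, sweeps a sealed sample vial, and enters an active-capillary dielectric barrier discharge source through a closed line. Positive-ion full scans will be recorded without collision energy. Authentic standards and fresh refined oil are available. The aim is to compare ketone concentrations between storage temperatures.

Cylinder gas in a closed inlet causes trouble when it reaches the discharge with only a few ppm of water. An m/z 29 reagent ion, probably N₂H⁺, can then protonate small ketones so energetically that they fragment almost completely. Here the whole carrier flow passes through water first. Protonation will come from H₃O⁺ and its hydrates, releasing about 120–150 kJ/mol or less, so ordinary quantitation from the protonated molecules is appropriate.

1. Start the gas flow and allow at least eight minutes for equilibration, continuing until the background is steady. Keep the flow, bottle temperature and source settings fixed throughout.

2. Record the routine blanks with an empty vial and with fresh oil, scanning from about m/z 10. Water clusters at 37 and 55 are expected background.

3. Run each standard separately. Assign MH⁺ at m/z 87 to 2-pentanone and at 115 to 2-heptanone, with their hydrates at 105 and 133.

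4. Spike fresh oil at six levels spanning the expected range. Use the same oil mass, vial size, temperature and equilibration time for standards and samples.

5. Integrate each MH⁺ signal over a fixed time window, subtract the fresh-oil blank, and fit response against added concentration within the linear range.

6. Measure independently stored replicates in random order. Insert a blank and a mid-range standard regularly to detect carryover and drift.

7. Calculate concentration as the blank-corrected response minus the intercept, divided by the slope. Dilute any sample above the range with fresh oil, repeat it, and apply the dilution factor.

8. Report the mean and confidence interval for each storage temperature. Since isomers share these masses, express the results as equivalents of the named ketones unless chromatography confirms their identity.

The gas supply needs no modification, and the signals need no correction for dry-gas fragmentation.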